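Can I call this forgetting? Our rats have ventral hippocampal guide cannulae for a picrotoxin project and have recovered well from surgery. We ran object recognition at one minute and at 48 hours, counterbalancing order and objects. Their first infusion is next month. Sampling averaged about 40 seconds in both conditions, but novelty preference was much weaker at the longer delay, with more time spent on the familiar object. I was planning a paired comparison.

Yes, go ahead. Lost preference becomes hard to interpret after ventral picrotoxin, because even "subconvulsive" doses can trigger seizure signs and curtail sampling. Your rats have not been infused yet, so that cannot explain these data. Calculate (novel − familiar)/(novel + familiar) for each rat at each delay and run your paired test. A reliable drop, with matched sampling and renewed interest in the familiar object, supports ordinary forgetting. Reports on picrotoxin tolerability are mixed, so check it in your rats when dosing begins.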